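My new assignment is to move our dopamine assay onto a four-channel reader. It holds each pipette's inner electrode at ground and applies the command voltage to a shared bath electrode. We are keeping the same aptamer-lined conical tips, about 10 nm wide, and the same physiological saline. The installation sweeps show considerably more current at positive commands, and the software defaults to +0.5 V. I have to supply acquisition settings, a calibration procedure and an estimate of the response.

I need whichever polarity passes less current. This reader drives the bath, so the inner potential relative to the bath is V = −V_command. My readout should therefore be a command of −0.5 V.

The default is attractive for its larger current, but binding does two things. A contracting layer concentrates its charge, pushing the high current up and the low current down. It is also thought to hinder ions, pulling both down. I would get near cancellation at the default setting and the combined effect at the opposite one.

First, I will convert all sweeps to V and compute r = log10(|I(+V)|/|I(−V)|) for each channel. A value around −0.5 is consistent with good coating.

Second, I will confirm how our tethered aptamer moves, by quartz crystal microbalance or molecular dynamics, since target charge is no guide. A frequency increase on binding points to contraction and hence a drop in the low current. Expansion would raise it.

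Third, I will keep the tip radius near the roughly 5 nm layer thickness. Opening the diameter to 20 nm for more current could erase the signal.

Fourth, I will collect complete sweeps over a broad dilution series and calibrate |I|/|I_blank| − 1 at the −0.5 V command. I will find the useful range empirically, because it may end well below the solution dissociation constant and need not follow a binding isotherm.

Fifth, I will estimate the response with a charged, ion-permeable coating whose thickness goes from h0 to h. Its charge density becomes ρ0·h0/h and its internal diffusivity becomes D0·h/h0. Omitting the latter would understate a signal that should be on the order of 10%. That scaling is assumed, so the prediction is only qualitative.

Finally, one channel gets scrambled DNA and should stay unresponsive. On the others, contraction should drive r more negative while the high current hardly trends. The supporting evidence is narrow, so I will inspect both branches before locking the settings.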